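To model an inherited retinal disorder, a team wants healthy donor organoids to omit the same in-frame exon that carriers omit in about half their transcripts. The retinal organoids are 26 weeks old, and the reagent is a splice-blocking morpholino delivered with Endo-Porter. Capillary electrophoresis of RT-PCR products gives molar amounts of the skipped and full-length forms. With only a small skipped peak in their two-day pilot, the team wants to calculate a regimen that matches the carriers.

Start with the readout, P = 100 × skipped / (skipped + full-length). Suppose a fraction r of the RNA is replaced each day, and active oligo causes Q percent of the replacements to skip. If both forms are equally stable,

P tomorrow = (1 − r) × P today + r × Q.

From zero, with Q constant, n days give P = Q × [1 − (1 − r)^n]. An early P is therefore below Q. Moreover, Q may itself grow as oligo works inward and leaves endosomes, with little degradation and no photoreceptor division to offset it. Scaling concentration by target P divided by pilot P mistakes this delay for low potency, and readily exceeds the roughly 25 µM where toxicity begins.

So increase n first, and raise Q through repeat doses. At 10 µM, plan on approximately one-third skipping after four weeks from one addition, and somewhat over half from weekly additions. The weekly regimen better suits this target.

The model is only plausible and the percentages are tentative. Run both regimens with age-matched control oligo groups, measure P every seven days for at least a month, and choose the time when it approaches 50.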